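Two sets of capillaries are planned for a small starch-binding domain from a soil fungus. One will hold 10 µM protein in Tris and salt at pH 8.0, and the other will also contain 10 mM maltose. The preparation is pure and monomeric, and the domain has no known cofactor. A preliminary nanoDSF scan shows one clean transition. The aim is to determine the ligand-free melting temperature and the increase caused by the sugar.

Ordinarily one would melt the stock directly and subtract the two midpoints, but this assumes that maltose is the only thing binding. Surface side chains can capture stray metal and keep it through purification.

At Tm, folded and unfolded populations are equal. A metal binding only the folded state multiplies that state's weight by 1 + [M]/Kd, where [M] is free metal. For a metal-free midpoint T0 in kelvin and unfolding enthalpy ΔH, it follows that:

Tm − T0 ≈ (RT0²/ΔH) ln(1 + [M]/Kd).

The prefactor is a few kelvin for a small domain. Neither [M] nor Kd is known here, and no typical error is established, so the term must be measured.

It need not cancel on subtraction either. A 0.1 mol% impurity in 10 mM maltose contributes 10 µM metal, one equivalent, to just one set of capillaries. We must therefore remove metal from both protein and sugar.

1. Divide the stock, leaving half untreated to preserve the unknown term.
2. Wash the alkaline Chelex resin with assay buffer until its pH stays constant.
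3. Gently mix protein, buffer and maltose separately with about 50 mg/mL resin for an hour.
4. Separate off the resin, move to metal-free plastic, and verify pH and protein concentration.
5. Melt both halves with and without maltose in triplicate, holding concentration and ramp fixed. Repeat at each reported pH, because Kd depends on histidine protonation.
6. Estimate the metal term as Tm(untreated) − Tm(treated), and the sugar's effect as Tm(treated, with maltose) − Tm(treated, alone).

If the first difference exceeds scatter, test the model's predictions. About 1 mM EDTA should mimic the resin, further treatment should do nothing, and about one equivalent of the suspected metal should raise Tm, which damage would not readily explain.

Report the treated midpoint and its treatment. Chelation leaves any copurified carbohydrate in place, so that remains a separate question.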